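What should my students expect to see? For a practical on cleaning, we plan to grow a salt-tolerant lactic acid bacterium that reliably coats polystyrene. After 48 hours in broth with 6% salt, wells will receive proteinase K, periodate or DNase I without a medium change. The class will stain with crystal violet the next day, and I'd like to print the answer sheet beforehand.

Best answer: Class practicals often fail for want of a biofilm, but your reliable strain takes care of that. The harder part is that colour stands in for quantity while you attack the surface that holds the colour. A partly broken structure can stay put and soak up more dye than an intact one. Cutting proteins or sugars could thus give your students darker wells, which they would read as cleaning agents feeding the bacteria.

Don't print "all three get paler". With this sort of organism, protease and periodate can give darker, wider staining, possibly because cells are loosened but not released. DNase may be the only one that lightens the wells. DNA outside the cells can apparently still serve as a scaffold at two days, and salty spent broth need not stop the enzyme.

The pattern depends on the strain, so run one plate on the class timetable before printing, with full buffer controls and cell-free blanks. Photograph it, and count attached cells from duplicates of any treatment that darkens. Have the sheet ask for the direction of each change, and explain that darker need not mean more bacteria.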